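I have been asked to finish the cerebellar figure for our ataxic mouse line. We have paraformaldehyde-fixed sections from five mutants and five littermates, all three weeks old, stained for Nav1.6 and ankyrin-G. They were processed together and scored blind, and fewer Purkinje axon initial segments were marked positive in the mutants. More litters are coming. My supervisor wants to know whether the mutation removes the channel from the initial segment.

A quick write-up would count every unstained segment as lacking the channel. Paraformaldehyde or a weak antibody can leave channel-containing segments dark, probably through epitope masking and low signal. The undercount can differ between genotypes, so blinding and shared processing don't protect me. With glyoxal and a better antibody, the whole gap could vanish. I won't even write "reduced levels" until I have restained.

I'll pilot Nav1.6 antibodies and dilutions on control tissue, then treat the new animals as follows.

1. I'll perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix in that mixture overnight.
2. The brains will spend one night in 10% sucrose and one in 30%, before I freeze them in OCT and cut at 20 µm.
3. I'll rehydrate and block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Nav1.6 and Kv1.2 antibodies go on in blocking buffer overnight at room temperature. Secondaries follow for two hours, with three ten-minute washes before and after, and then I'll mount.
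5. I'll find each segment by the Kv1.2-positive basket cell pinceau around it, because ankyrin-G crowds the granule layer. Pinceaux are visible by postnatal day 17, but I must confirm that both genotypes have them.
6. For each mouse, I'll calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments.

Controls should be nearly all positive for Nav1.6 and negative for Nav1.2. If Nav1.6 falls well short, I'll improve detection before comparing anything. Glyoxal doesn't rescue every antibody, and its own contribution is uncertain, so tracing a discrepancy would mean varying only the fixative.

Even if the fractions match, channel amounts or sodium current could differ. Any claim about function will need recordings.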